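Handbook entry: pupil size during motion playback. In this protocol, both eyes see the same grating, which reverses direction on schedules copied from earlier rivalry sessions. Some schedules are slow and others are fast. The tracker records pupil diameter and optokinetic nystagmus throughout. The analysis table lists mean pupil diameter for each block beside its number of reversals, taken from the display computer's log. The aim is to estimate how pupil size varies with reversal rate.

1. Note the source of the counts, because it decides whether calibration is needed. Rates inferred from nystagmus can be too high when switches are rare and too low when they are frequent, plausibly through false alarms and misses. Here the display log records every reversal that was shown, so neither error enters the rate.
2. Divide the logged count by the block's duration in minutes and use the result as it stands. Applying a detector correction would distort a value that is already exact.
3. Confirm that blinks and tracking gaps were removed from the pupil means by the same rules in every block, and subtract each block's baseline. This keeps recording artifacts and starting pupil size from masquerading as effects of the schedule.
4. Regress pupil change on reversal rate in a mixed model with participant intercepts and slopes, because blocks from one person are not independent.
5. Report the slope with its confidence interval and no rescaling. State that the rates came from the stimulus log, so that readers know they describe physical events.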